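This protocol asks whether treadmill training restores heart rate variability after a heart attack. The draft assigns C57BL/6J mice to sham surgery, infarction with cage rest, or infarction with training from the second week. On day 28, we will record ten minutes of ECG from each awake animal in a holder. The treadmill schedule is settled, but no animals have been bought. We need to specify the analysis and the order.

Training can only reverse a deficit that the assay detects. Restrained C57BL/6 mice have so little variability that sham and untreated infarct groups may coincide, making useful training look ineffective. We will therefore substitute B6129SF1/J hybrids, whose three- to fourfold higher baseline allows a decline of around 60–80%.

**Qualification.** Reports conflict across laboratories, so we will first record hybrids and a few C57BL/6 mice in our own holders after the planned acclimatisation. We will proceed if hybrids show severalfold higher SDRR (the standard deviation of RR intervals) and RMSSD (the root mean square of successive differences).

**Numbers.** Group sizes will use the pilot spread, assuming a smaller deficit than quoted and only partial recovery. About half of infarcted hybrids may die, so every ten survivors require approximately 25 males or 20 females.

**Comparisons.** We will first test rested infarcted mice against shams. If a deficit is present, we will estimate recovery by comparing trained with rested infarcted mice. Otherwise, we will report that restoration could not be assessed.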